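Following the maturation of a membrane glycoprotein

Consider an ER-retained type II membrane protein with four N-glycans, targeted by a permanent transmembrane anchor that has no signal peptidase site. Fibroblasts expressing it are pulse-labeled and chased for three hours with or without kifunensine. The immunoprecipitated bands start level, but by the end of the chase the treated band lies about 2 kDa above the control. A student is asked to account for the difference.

Assign the gap to retained mannose, and estimate its extent by dividing by 162 Da per residue. Here that gives about twelve mannoses, or three per glycan, although gel masses make this approximate.

Such reasoning can fail for proteins with slowly removed signal sequences, such as EDEM1, where prolonged treatment may enrich an uncleaved form that is heavier by a similar amount. This protein always keeps its anchor, so there is no balance of cleaved and uncleaved forms to disturb. The student can conclude that the control glycans were trimmed while the treated ones were protected.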